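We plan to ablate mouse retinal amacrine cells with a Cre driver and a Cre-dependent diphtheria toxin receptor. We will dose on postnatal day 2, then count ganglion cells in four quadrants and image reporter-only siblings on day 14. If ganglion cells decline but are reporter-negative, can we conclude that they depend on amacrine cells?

You would be testing exclusivity twelve days after relying on it. Markers often include additional cell types outside the conditions surveyed. A standard zebrafish macrophage reporter, for example, also picks up other immune cells, and macrophages get credit for their genes. If your driver reaches young ganglion cells, direct killing would masquerade as dependence.

That is only a suspicion for your line, but endpoint negativity cannot dismiss it, permanent recombination notwithstanding. Slc6a4-Cre (208Ito) faintly labels cortical layer 6 at birth and not a week later, and dosing at birth costs about half its Tbr1-positive neurons, probably directly.

Map your reporter on day 2 and stain for death daily, since off-target loss can peak five or six days later and disappear. If ganglion cells show any label, reproduce the amacrine lesion without this driver before claiming dependence.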